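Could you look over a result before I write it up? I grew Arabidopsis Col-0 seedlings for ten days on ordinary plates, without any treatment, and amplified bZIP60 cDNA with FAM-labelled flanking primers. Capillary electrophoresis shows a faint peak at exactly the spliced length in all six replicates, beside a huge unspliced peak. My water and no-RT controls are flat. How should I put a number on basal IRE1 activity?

First run genomic DNA replicates alongside your seedlings, with matched unspliced input and identical PCR conditions. Amplifying across the bZIP60 double hairpin can reproducibly yield a spliced-size peak from unspliced template alone, and your blanks lack that template. Subtract the genomic signal, and claim splicing only where samples exceed its mean by three standard deviations. Nothing may remain.

Check dilutions too. If the huge peak saturates whenever the faint one is measurable, a percentage will be inflated. Instead, calibrate with in vitro transcribed spliced RNA and report background-subtracted copies per microgram.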